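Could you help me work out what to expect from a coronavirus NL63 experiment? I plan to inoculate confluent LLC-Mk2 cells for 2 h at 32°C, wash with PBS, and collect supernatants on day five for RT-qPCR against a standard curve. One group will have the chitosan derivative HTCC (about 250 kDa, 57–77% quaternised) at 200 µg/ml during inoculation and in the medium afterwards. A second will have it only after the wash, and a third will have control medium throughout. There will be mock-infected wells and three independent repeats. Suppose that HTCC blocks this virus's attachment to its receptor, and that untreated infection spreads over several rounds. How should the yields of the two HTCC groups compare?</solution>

Both groups should yield far less RNA than the control, with continuous treatment lowest. Adding HTCC after the wash allows one round of infection but blocks the later spread that supplies most of the day-five yield.

A polycation at 200 µg/ml could also lower yield by injuring cells, so include HTCC in some mock wells and check viability before attributing the whole drop from control to antiviral action. However, your two treated groups differ by only two hours of exposure in roughly 120, so any injury should be similar.

The ranking therefore holds, although the gap between the HTCC groups may be modest if both approach the background from residual inoculum.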